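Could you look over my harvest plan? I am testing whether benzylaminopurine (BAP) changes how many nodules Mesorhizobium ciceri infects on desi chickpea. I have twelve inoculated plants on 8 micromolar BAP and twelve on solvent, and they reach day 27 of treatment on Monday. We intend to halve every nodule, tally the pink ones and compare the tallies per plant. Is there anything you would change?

Four weeks on BAP is long enough for chickpea to form pseudonodules with pink centres and peripheral vascular bundles but no rhizobia. Your tally could therefore inflate the BAP group.

Count every structure, section each centrally, pink ones included, and stain with 0.05% toluidine blue at pH 4.4. Large central cells with dark purple contents mean infection. Only smaller cells with unstained interiors across several sections mean no infection, however dark their walls. Compare infected counts per plant. Evidence for the pink colour is limited, so check uninoculated BAP plants against your inoculated solvent plants.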